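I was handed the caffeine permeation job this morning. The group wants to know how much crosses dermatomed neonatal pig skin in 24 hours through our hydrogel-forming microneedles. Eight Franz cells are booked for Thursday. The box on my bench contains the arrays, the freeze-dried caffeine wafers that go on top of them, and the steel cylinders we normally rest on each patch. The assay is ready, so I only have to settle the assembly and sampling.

A hasty figure would credit the needles with all the caffeine in the receiver, although some may cross intact skin anyway. I will therefore split the cells into four with arrays and four without.

Can I trust the cylinders? I remember that retention becomes troublesome when the donor is a liquid such as PEG 400. The backing then has to stay open to the liquid, and a loose mesh weight can let the needles escape before they take up water from the skin. They hardly swell in the PEG, so they deliver nothing. That calls for a rigid open grid clamped over a thin spacer.

My reservoirs, however, are wafers. A solid sits directly on the backing and passes the load down to the needles, and nothing has to flow through the weight. The cylinders are appropriate, so I will follow our ordinary procedure.

1. I will confirm from caffeine's solubility that the buffer provides sink conditions, then degas it and warm the cells.
2. I will check each piece of skin for damage, attach it to its donor chamber and support it on dental wax.
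3. I will press each array in for 30 seconds, add its wafer and set the cylinder on top. Controls will get the same wafer and weight.
4. I will clamp the donors to the filled receivers, clear any bubbles beneath the skin, start stirring and seal the openings.
5. I will sample from 15 minutes through 24 hours, replacing each withdrawal with fresh buffer.
6. On dismantling, I will check that the needles are swollen and embedded, then stain the holes with methylene blue.

Cumulative delivery is the current concentration times the receiver volume, plus the caffeine removed in earlier samples. I will report that for each cell and compare the two groups.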